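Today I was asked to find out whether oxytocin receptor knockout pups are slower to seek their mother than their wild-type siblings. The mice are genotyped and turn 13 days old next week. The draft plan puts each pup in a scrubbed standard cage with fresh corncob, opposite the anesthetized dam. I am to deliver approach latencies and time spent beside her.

What would a long latency mean here? I want it to mean weak attraction, but on a completely fresh floor most pups might simply freeze. The dam's scent is not enough to prevent that. Both genotypes could pile up at the cutoff, or a more fearful genotype could look less attached.

I will therefore change the floor to 30 cc of soiled home bedding mixed evenly through 100 cc of clean corncob. Six pups will use 180 cc from their own cage, so I must speak to animal care before it gets thrown away. Bedding age and sampling spot should match across litters.

Each pup gets a cleaned, dried cage, a new portion and five minutes on camera, while the dam and siblings stay warm. I will score stillness separately, censor latencies for pups that never arrive, and model litter.

I cannot assume this lightly tested recipe suits our strain. If untreated wild-type pups from a few litters still freeze, I will rework the bedding before adding minutes.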